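Normalising to reagent ions is meant to correct a mass spectrometer's chlorine signal for interference from the sample. With lead-containing reagent ions, however, phosphorus depletes the reference more than the signal, probably because the lead phosphate ions formed still react. The corrected chlorine value comes out too high.

Sucrose preference, a measure of reward in mice, is sucrose intake divided by total drinking. An unfamiliar injection can increase water drinking, probably through stress, so preference falls although the mice take as much sucrose as before. In both cases, a change below the fraction line is mistaken for a change above it.

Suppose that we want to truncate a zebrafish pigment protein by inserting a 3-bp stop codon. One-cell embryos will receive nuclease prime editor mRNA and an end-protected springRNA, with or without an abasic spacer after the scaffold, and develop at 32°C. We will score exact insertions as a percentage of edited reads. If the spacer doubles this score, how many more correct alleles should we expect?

The score is taken over a total that the treatment can alter, and anything that reduces such a total inflates the quotient. Exact reads correspond to chlorine signal or sucrose drunk, and edited reads to reagent ions or total drinking. The spacer suppresses faulty insertions containing copied scaffold, so the reference falls, as it does with phosphorus. Forecasting twice as many stop alleles would lead us to raise too few fish.

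Expect about the same number, a few percent of all reads. In embryos, unlike cultured human cells, the spacer does not detectably convert scaffold-containing alleles into exact ones, although evidence from few loci leaves room for a modest benefit. For several times more, use a pegRNA whose scaffold is followed by a homology arm of about 13 nt, the insert's reverse complement and a 10–13 nt primer-binding site. Sequence about ten individual embryos per design, and forecast from exact reads divided by all reads.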